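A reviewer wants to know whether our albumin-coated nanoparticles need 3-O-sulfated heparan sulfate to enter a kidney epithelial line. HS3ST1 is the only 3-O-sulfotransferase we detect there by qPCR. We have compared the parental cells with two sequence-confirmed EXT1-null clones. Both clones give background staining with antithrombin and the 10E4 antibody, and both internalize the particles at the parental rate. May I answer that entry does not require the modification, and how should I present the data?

The gene you deleted is EXT1, which cells need to polymerize the heparan sulfate backbone. Without those chains, no 3-O-sulfotransferase has its usual substrate, and the loss of 10E4 staining supports that the chains are gone. Your reading is sound.

The answer would be less secure had you deleted HS3ST1 alone. Such cells still make heparan sulfate and may keep 3-O-sulfated motifs that antithrombin cannot recognize, even when no other isoform shows up by qPCR. Your clones have no chains to carry those motifs, so there is no reason to search for them by mass spectrometry. Prepare a standard knockout comparison.

1. Present the EXT1 genotypes together with the 10E4 and antithrombin staining. Lead with the genotypes and 10E4, because the argument depends on losing the whole polymer.
2. Confirm that your readout represents internalized particles, using your normal surface quench or wash and a control kept on ice.
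3. Subtract that control from each measurement and express the result per viable cell, so that differences in growth do not distort the comparison.
4. Calculate the rate as the slope of corrected signal against time, within the linear part of the time course. Compare the lines at the same particle dose, preferably below saturation.
5. Divide each clone's rate by the parental rate from the same experiment. Report the ratios across independent experiments with confidence intervals, which show how large a decrease you can exclude. Keep the clones separate so that their agreement is visible.

You can then reply, "Particle uptake was maintained in two EXT1-null clones lacking heparan sulfate. Under these conditions, entry therefore does not require heparan sulfate, including its 3-O-sulfated forms." The qPCR result can stay in the supplement, as the conclusion does not rely on it.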